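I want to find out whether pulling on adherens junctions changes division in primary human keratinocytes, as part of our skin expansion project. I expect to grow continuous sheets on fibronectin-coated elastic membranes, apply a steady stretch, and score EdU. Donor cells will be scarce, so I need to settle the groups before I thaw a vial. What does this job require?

Stretched versus resting sheets will only give me the net response. In confluent A431 carcinoma cells that response looks flat, yet a junction-dependent reduction shows up when focal adhesion kinase (FAK) is inhibited. Growth signaling from stretch-activated FAK probably covers it up. Not every lab gets the same result, and for keratinocytes it's a risk I have to check, without assuming which way their junctions push growth.

So I need stretched and resting sheets in vehicle, plus the same pair in inhibitor. I'll start from the A431 conditions: 10 µM PF-573228 from two hours beforehand until the end, six hours at 20% uniaxial stretch, then two more with 10 µM EdU.

My pilot must show that sheets stay attached, that drugged resting cells still label, and that the drug blocks a stretch-driven increase in FAK Tyr925 phosphorylation. Then I'll compare stretched-to-resting ratios. A lower one with inhibitor would suggest masking and call for a second way of blocking FAK.

I'll budget for those four groups and reserve cells for α-catenin and control knockdowns, stretched and resting, under identical inhibition.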